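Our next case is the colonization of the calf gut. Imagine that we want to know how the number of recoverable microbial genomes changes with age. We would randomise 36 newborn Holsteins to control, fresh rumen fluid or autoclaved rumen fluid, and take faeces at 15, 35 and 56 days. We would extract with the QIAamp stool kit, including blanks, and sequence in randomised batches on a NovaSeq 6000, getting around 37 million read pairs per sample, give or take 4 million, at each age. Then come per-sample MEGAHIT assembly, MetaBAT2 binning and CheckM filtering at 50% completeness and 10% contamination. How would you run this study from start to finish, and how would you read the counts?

I'd first check whether depth could manufacture an age trend. Assuming 150-base reads, 37 million pairs give about 11 Gb. A 3 Mb genome needs roughly five- to tenfold coverage to assemble and bin, so it must make up about 0.14 to 0.27% of the DNA. Your spread of 4 million pairs moves that threshold by only about 11%, and it doesn't track age. A rise of, say, 50% would probably need a systematic depth difference approaching twofold, so this isn't a credible explanation.

Usable depth could still differ if young or scouring calves shed more bovine DNA. A 10% host fraction would hardly matter, whereas 50% would double the threshold. I wouldn't expect that routinely in healthy calves, and mapping to the cattle genome will show it directly.

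Recovery also has a ceiling. Even a perfectly even community would yield only roughly 400 to 700 genomes, and real, uneven ones will give tens to perhaps 150. Rare organisms and mixtures of close strains will be missed. That limits claims about total richness, but you asked about recoverable genomes.

I'd run it as planned, housing calves to prevent inoculum transfer, standardising colostrum and feed, and recording starter intake, diarrhoea and antibiotics. Freeze all 108 samples promptly, extract with uniform bead beating alongside the blanks, then trim, remove host reads, assemble, bin and filter identically. Count passing bins per sample, and model age, treatment and their interaction with calf as a random effect. Repeat at a common non-host depth as confirmation, and dereplicate at 95% identity for the overall catalogue.

I'd expect counts to rise from day 15 to day 56, and would read that as more populations becoming abundant enough to reconstruct as the gut and diet mature. Fresh versus autoclaved fluid tests the contribution of live microbes, while autoclaved versus control tests the nonliving material.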